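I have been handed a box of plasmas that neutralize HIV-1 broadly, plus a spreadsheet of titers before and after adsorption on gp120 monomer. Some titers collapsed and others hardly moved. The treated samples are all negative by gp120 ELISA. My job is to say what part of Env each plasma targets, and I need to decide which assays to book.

My first thought is to send the unmoved samples straight to apex, interface and gp41 mapping, since the N332 monoclonals I know bind monomers. But what does that blank ELISA establish? It tells me only that antibodies binding this preparation are gone. N332 antibodies that prefer trimers, or need different glycan forms, could still be there. I could mislabel something like half of my N332 donors.

So I need single and double N332-supersite knockouts for the whole box. The doubles should catch antibodies that fall back on a nearby glycan. I will compare each mutant's ID50 with its parent's and look for losses in four or more strains, preferably from different subtypes. If those losses are consistent, I will believe them over an unsuccessful adsorption.

I will book apex mutants at 160, 166, 169 and 171 too, and keep the interface and gp41 open. Then I can weigh sites by median loss and how many viruses are affected.

Experience elsewhere is mixed, so I should add a column recording whether each knockout-sensitive plasma was actually depleted.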